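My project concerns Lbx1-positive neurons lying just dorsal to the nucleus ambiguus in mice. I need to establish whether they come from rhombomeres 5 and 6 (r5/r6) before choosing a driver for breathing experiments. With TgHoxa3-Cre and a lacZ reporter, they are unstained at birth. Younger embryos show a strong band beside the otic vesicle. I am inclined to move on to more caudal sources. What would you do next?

Keep r6 on your list. Although TgHoxa3-Cre is called an r5/r6 driver, its recombination stops short of caudal r6, and an entire population born there can remain unstained. A band beside the otic vesicle does not show that the whole segment is covered. The experiment that matters most is a cross with MafB-Cre, which includes all of r6.

1. Set up separate matings of MafB-Cre, TgHoxa3-Cre and Egr2-Cre with a single reporter strain. A nuclear reporter will be easiest to score against Lbx1.

2. Collect matched embryos when your neurons are specified, for instance at E11.5. Egr2-Cre marks r3 and r5, so the back edge of its second stripe locates the r5/r6 border. Measure how far each other domain extends behind it.

3. Once the group is recognizable, calculate its labeled fraction for every animal and driver: cells positive for both reporter and Lbx1, divided by all Lbx1-positive cells in the group.

4. Read the crosses together. Label in all three indicates r5. Label with MafB-Cre and TgHoxa3-Cre only indicates rostral r6. Label with MafB-Cre alone suggests caudal r6. If MafB-Cre is negative despite confirmed coverage, you have grounds to look elsewhere. An intermediate fraction could mean mixed origins or mosaic recombination.

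5. Look for Cre expression in the maturing neurons. MafB is also active in some differentiated neurons and in microglia, which can produce label unrelated to birthplace.

6. If you can, delete a gene these neurons require with each driver. Losing them with MafB-Cre while retaining them with TgHoxa3-Cre would strengthen a caudal r6 assignment.

The evidence for such assignments is limited and rests mostly on differences between drivers. The edges may also move with reporter and background, so do not skip the embryonic mapping. Until then, record your result as "not derived from r5 or rostral r6, with caudal r6 untested."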